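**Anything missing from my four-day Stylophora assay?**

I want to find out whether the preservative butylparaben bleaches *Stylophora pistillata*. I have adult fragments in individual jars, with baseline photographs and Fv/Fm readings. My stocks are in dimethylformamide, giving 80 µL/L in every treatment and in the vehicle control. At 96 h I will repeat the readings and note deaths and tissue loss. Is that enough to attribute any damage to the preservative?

**Best answer:** What catches my eye is 80 µL/L of dimethylformamide with nobody watching the polyps. That is within the usual 100 µL/L allowance, but it can make *Montipora digitata* push out its digestive threads, the mesenterial filaments, while colour, Fv/Fm, tissue and survival seem fine. Your vehicle control could pass while stressed.

Try dropping the vehicle. Stir surplus butylparaben in seawater in a glass bottle for at least 48 h at assay temperature. Allow an hour or more for settling, draw the particle-free middle 80% with a glass pipette, and dilute with seawater. Change solutions at 48 h, or sooner if losses exceed 20%. Analyse new and used water, reporting measured means when they are outside 80–120% of nominal.

If you must keep the solvent, aim for 6 µL/L or less throughout and add plain seawater controls. Count fragments with ejected filaments or deeply retracted polyps under a stereomicroscope. An excess in vehicle controls means less solvent is needed and results may be confounded. The evidence comes from one *Montipora* clone, so those counts are how you learn whether *Stylophora* reacts.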